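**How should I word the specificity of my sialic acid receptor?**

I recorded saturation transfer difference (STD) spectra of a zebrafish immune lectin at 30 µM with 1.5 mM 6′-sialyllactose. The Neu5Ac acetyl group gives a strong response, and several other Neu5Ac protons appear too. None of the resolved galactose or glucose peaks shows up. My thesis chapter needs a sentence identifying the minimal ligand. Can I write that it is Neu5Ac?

**Best answer**

You need two more ligands first. Galactose can look silent yet form around 30% of the contact surface and be necessary for detectable binding. Its hydroxyl hydrogen bonds are not directly visible in D2O, and its resolved protons may lie away from the protein.

Run 2-O-methyl-α-Neu5Ac and 3′-sialyllactose under your original conditions, with 6′-sialyllactose as the positive control.

- If both new ligands bind, you can write that Neu5Ac suffices, although affinities may differ.
- If neither binds, galactose and the α2,6 linkage probably matter.
- If the glycoside binds but the isomer does not, suspect a clash with the α2,3 arrangement.
- If the isomer binds but the glycoside does not, suspect additional contacts that tolerate both linkages.

Word a negative as "no detectable binding at 1.5 mM", and back it up by competition or an affinity measurement, since slowly released tight binders can be silent too. It is unclear how common these hidden requirements are, so your sentence may well survive the test.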